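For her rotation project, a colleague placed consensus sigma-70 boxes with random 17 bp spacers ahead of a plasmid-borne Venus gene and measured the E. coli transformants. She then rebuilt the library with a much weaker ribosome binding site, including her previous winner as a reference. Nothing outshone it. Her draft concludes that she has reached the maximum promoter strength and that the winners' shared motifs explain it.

Both rounds could have lost the strongest variants, because harm from transcription can persist when translation drops. That would leave a false ceiling, with shared motifs that actually restrain the promoter. She should transform replicate assemblies of her library, a weak 15 bp spacer version and a promoterless version under matched conditions, then compare colony numbers and several dozen sequences apiece. Reproducibly fewer colonies and overrepresented motifs would indicate that survival shaped her sample. Until that is checked, the draft can claim only a lower limit on the maximum.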